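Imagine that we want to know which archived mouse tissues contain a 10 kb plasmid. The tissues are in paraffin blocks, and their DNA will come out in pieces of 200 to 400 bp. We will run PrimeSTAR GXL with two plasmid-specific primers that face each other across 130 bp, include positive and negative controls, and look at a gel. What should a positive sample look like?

Recall that on intact circles of 8–11 kb, this enzyme and primer arrangement give two products: the short one, and the whole circle plus the overlap. That long band is useful for sequencing without a gap. But look at our fragment sizes. No full-length template remains, so there is nothing for the polymerase to travel around. We expect only the 130 bp band. It tells us that the target sequence is present, and says nothing about circularity. So we run an ordinary short PCR and score that band against the controls.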